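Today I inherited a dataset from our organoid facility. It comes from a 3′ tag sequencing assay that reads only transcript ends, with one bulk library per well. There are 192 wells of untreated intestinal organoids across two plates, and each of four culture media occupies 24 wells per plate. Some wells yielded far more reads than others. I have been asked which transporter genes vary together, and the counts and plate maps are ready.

Reading only transcript ends spares me a length correction, but these are still counts from unequal libraries. One scaling factor per well works only for genes whose counts are proportional to the total, and many bulk RNA-seq genes aren't. A gene that stays flat will acquire a downward trend when I divide. Two such genes could look tightly linked, while a real pair with opposite trends could look unrelated. That can happen inside one plate and without disturbing the first principal components.

I don't know how large the effect is in this assay, so I'll measure it. I'll filter the raw counts, call the log well totals L, normalize, and get a Spearman coefficient against L for every gene. My yardstick is 2/√192, so about 95% should be within ±0.14 if nothing is wrong. Both tails count. For transporter pairs, I'll plot each gene against L and set rAB beside (rAB − rAL·rBL)/√[(1 − rAL²)(1 − rBL²)]. Negligible dependence means I keep simple scaling.

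If I find dependence, I need a gene-wise correction, and this layout suits RUV-III. Each medium on each plate clears the 12-sample minimum. On log raw counts, I'll average its three highest-total wells and its three lowest, making eight sets of two pseudo-samples. I'll add same-medium sets across plates to capture plate differences. Removing each set's mean should leave mostly unwanted variation, whose leading k right singular vectors become α.

Next I need controls that feel the technical variation but ignore the medium, so I'll screen housekeeping genes. With Y holding well-by-gene log counts, Yc the centred controls and αc their part of α, I get W = Yc·αcᵀ(αc·αcᵀ)⁻¹. My correlations come from Y − Wα.

I'll settle on the lowest k that flattens the trends yet keeps medium differences and known co-expression. One worry remains: if better-grown organoids gave bigger libraries, I could erase growth biology. I'll check the culture records, look at cell-type markers separately, and request qPCR for the main pairs.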